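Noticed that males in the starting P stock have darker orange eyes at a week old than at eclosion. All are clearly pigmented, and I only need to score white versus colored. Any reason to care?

No, that's normal. Eyes colored by mini-white darken as pigment accumulates after eclosion, while truly white eyes stay white. Since yours are clearly pigmented from the start, you can score white versus colored at any age.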